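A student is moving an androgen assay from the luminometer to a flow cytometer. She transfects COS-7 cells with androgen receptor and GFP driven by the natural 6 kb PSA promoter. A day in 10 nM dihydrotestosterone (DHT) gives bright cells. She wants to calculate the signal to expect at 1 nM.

Hormone first binds receptor: occupancy = c/(Kd + c) at concentration c. A subnanomolar Kd therefore predicts over half the signal remaining. But fluorescence also requires transcription, and each promoter sets its own midpoint and steepness:

fold = 1 + (maximum − 1) × c^n/(EC50^n + c^n).

Occupancy therefore cannot predict brightness. PSA can be nearly silent at 1 nM, where tandem response elements work well. Laboratories differ on this, so measure both promoters at 0, 0.1, 1, 2, 3, 5, 10, 30 and 100 nM, fitting each with n free.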